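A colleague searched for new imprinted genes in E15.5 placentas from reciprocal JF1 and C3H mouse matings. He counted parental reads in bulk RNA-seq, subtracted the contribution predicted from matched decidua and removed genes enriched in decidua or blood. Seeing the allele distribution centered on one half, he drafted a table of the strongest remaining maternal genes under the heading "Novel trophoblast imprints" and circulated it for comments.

Test allele use in fetal cells before keeping that heading. He could culture trophoblast from both crosses, or transfer the hybrid embryos into a third strain whose variants distinguish the recipient's RNA from that of both genetic parents. A true imprint will still favor the egg donor's allele once recipient reads are accounted for. He should also map the transcripts in situ, because expression in maternal cells adjoining invasive trophoblast voids the bulk evidence even where trophoblast shares it.

His centered distribution shows only that the subtraction suits typical genes. The maternal cells left on a placenta come from a slender, specialized border that contributes little to a whole decidual library. Genes concentrated there are undercorrected and slip past both enrichment filters. Choosing the strongest hits is no safeguard, since a biallelic gene reads 90% maternal in either cross if those cells supply four fifths of its RNA.

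The genes might still be imprinted. For now, he should exclude them from imprinting analyses and retitle the table "Maternally biased in tissue, unresolved in trophoblast."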